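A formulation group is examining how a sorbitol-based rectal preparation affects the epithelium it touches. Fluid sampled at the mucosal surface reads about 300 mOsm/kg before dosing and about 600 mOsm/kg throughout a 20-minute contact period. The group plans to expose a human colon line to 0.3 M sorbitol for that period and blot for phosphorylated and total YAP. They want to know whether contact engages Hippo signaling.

Start with what produces the bands. The ratio of phosphorylated to total YAP reflects a balance of opposing inputs. Mild hyperosmolarity engages OXSR1, which restrains Hippo kinases through RhoB and F-actin. Thus 0.1 M sorbitol for 20 minutes lowers the ratio, apparently without NLK, and target transcripts rise. From about 0.2 M upward, LATS activation raises the ratio.

Because the response changes sign, a result at one dose cannot be scaled to predict another. The culture must reproduce the tissue's own osmotic step, which leads to the following procedure.

First, calculate that step as exposed minus baseline osmolality. Here it is 600 − 300 = 300 mOsm/kg.

Second, convert it to a dose. Sorbitol does not dissociate, so each added mM contributes roughly 1 mOsm/kg. The required concentration is therefore about 0.3 M.

Third, compare this with the plan. Mouse colon regenerating after dextran sulfate sodium injury gains only about 100 mOsm/kg, and modeling it with 0.3 M would evoke the wrong response. This preparation really does add 300 mOsm/kg, so there is no mismatch and the group should proceed.

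Fourth, obtain the volume from conservation of solute. With stock concentration S, target C and starting volume V, the addition is V × C / (S − C). A 2 mL well needs 857 µL of 1 M sorbitol made in medium. Controls at equal density receive 857 µL of medium alone.

Fifth, lyse at 20 minutes and divide the phospho-S127 and phospho-S381 signals by total YAP. Higher ratios than in controls support Hippo activation. Any claim about transcription also needs CTGF and CYR61 measurements, since NLK can still cause transient nuclear entry.

The crossover is poorly defined, and findings differ among laboratories. Check the line with 0, 0.05, 0.1, 0.2 and 0.4 M alongside the working dose, keeping 0.3 M as the model of contact.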